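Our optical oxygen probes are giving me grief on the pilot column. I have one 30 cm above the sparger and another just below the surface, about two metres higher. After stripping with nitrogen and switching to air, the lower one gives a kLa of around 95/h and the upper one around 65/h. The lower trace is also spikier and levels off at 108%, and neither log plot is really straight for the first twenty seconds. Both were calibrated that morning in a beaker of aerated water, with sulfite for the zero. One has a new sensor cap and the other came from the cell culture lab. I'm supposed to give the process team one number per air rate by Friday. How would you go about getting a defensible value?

I'd measure each probe's lag and refit your existing traces with it included. Your 1/kLa is only 38 to 55 s, so a slow cell culture probe could explain much of the gap and the early curvature.

- Move each probe quickly from nitrogen-sparged to stirred, aerated water and time the 63% response, three times. Turn off signal averaging for new runs, but measure with the old settings for refits.
- Normalise each trace to its own plateau. The 108% is plausible from hydrostatic pressure after a beaker calibration.
- Angle or shield the lower tip, since the spikes are probably bubble strikes.
- Fit roughly 20 to 80% of the rise, excluding the first twenty seconds while air displaces the nitrogen.
- Swap the probes and repeat one air rate. A difference that follows the probe is instrumental, while one that stays with the position reflects the column.

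If the corrected values agree within about 10 to 15%, report their mean and standard deviation from three runs per air rate, stating the liquid and temperature. If a positional difference remains, report the mean with both values as its range, and tell the process team to size on the lower one.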